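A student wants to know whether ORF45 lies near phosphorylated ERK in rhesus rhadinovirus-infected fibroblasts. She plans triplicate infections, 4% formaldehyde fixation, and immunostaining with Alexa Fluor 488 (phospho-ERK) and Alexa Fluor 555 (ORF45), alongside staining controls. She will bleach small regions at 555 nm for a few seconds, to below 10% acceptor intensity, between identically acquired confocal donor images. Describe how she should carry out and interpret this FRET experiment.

When an acceptor lies within roughly 10 nm of an excited donor, it takes some of the donor's energy and dims its fluorescence. Destroying Alexa Fluor 555 should therefore brighten any Alexa Fluor 488 that was transferring energy to it.

Could the bleaching light also damage the donor and distort this increase? That would require the donor to absorb it, and Alexa Fluor 488, which peaks near 495 nm, absorbs almost nothing at 555 nm. A few seconds of exposure should leave it essentially intact. Any slight fading from taking the two donor images would lower the apparent efficiency, and will be visible in neighbouring unbleached regions. The bleaching step is sound as planned.

She should fix and permeabilize the cells, then stain with primary antibodies from different species and cross-adsorbed secondaries. Her staining controls should establish antibody specificity and channel separation, and putting the singly stained samples through the same bleach gives the no-FRET baseline. In doubly stained cells, she should record both channels without saturation, bleach the selected regions to below 10% acceptor intensity, and immediately image again with the same focus and settings.

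After subtracting background, she calculates the efficiency for each region as E = (donor after − donor before) / donor after. For example, a rise from 80 to 100 units gives 20%. She should measure several cells per infection and compare bleached and control regions using the three infections as her independent replicates.

Because the dyes are carried on antibodies, transfer indicates proximity on the scale of a protein complex without proving direct contact, and its absence does not exclude association. A reproducible rise in donor fluorescence, confined to the bleached regions and exceeding the controls, means that ORF45 lies close to phosphorylated ERK, within a few tens of nanometres at most, in the infected cells.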